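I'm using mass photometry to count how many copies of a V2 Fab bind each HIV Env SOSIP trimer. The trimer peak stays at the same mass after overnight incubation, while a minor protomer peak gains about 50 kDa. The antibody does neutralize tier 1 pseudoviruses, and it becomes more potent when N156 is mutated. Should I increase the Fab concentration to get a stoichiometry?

Change the antigen first, since extra Fab may never reach a site covered by neighboring protomers. Your N156 result points to binding of occluded-open, assembled trimers, and the shifted protomers need not reflect breakage.

Remove that apex-stabilizing glycan with N156Q, preserving stabilization elsewhere. Such mutants sometimes lose PGT145 recognition and produce extra non-native particles, so verify binding before choosing PGT145 purification. Inspect the Fab-free protein by EM for intact trimers. Then add Fab and look for 50 kDa steps above the trimer mass. Run the parent too, because this extrapolates from limited EM evidence.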